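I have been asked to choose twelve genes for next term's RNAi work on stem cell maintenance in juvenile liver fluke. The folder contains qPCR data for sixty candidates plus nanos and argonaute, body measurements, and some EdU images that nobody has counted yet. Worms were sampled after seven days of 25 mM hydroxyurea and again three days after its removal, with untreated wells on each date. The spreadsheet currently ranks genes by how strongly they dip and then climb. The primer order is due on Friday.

I need to count the post-washout EdU images before giving any gene credit for climbing. At this dose and duration, I expect labelled nuclei to be still around a seventh of control, even if the worms have lengthened. In that case true stem cell transcripts should stay down, and the present ranking would spend our knockdowns on genes that more likely reflect growth or easing stress.

After checking that the labelling schedules match, I will divide every count and expression value by the untreated value from the same date. If EdU, nanos and argonaute all remain low, I will rank candidates by how closely they follow those two transcripts on both dates. Genes that climb alone go to the bottom. I will ask for serum-withdrawal and in situ checks on my twelve.

The support for this expectation is narrow, and it rests on cell counts, so our own images get the last word. I will restore the rebound score only for a treatment after which I can see that labelling has returned.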